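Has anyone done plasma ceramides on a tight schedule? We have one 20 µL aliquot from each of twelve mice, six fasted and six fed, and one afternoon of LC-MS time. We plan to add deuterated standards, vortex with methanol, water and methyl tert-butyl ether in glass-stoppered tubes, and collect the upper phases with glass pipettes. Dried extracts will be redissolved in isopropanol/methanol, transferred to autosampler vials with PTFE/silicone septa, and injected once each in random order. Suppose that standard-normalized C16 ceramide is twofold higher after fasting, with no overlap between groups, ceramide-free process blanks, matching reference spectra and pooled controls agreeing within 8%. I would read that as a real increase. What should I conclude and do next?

Let's see whether anything in this workflow could manufacture a twofold difference. Ether extraction with methanol and water was designed for lipids in small biological samples, and it needs them to enter the upper phase and then redissolve. Ceramides do both well in your solvents, and 20 µL of plasma is ordinarily plenty for the C16 species.

The strongest alternative is that feeding changes the matrix. Fed plasma can carry more triglyceride, which could alter recovery or suppress ionization. But your deuterated standards go in before extraction, so a ceramide standard shares those losses and, eluting with or close to the analyte, most of the suppression. A residual error large enough to separate every mouse by group seems unlikely.

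What about the ether pulling something out of the labware? It meets glass tubes, stoppers and pipettes, and has evaporated before the samples reach the vials. The septa face the extracts with PTFE, and each sample is injected once, so there is little opportunity for leaching or evaporation after puncture. Your process blanks also show no ceramide. Instrument drift fares no better as an explanation, because the order was random and the pooled controls agree within 8%, far below the effect.

Could the peak be something else? Larger sphingolipids can fragment in the source to give ceramide-like ions, but chromatography normally separates them from ceramide itself. With matching reference spectra and nothing suggesting an interfering peak, I see no reason to spend the afternoon pursuing that. Nor do single injections weaken the comparison much, since the mice are the replicates. Complete separation of six against six would arise by chance about twice in a thousand tries for one prespecified analyte.

I would share your reading with high confidence: plasma C16 ceramide is about twofold higher in these fasted mice. That describes circulating concentration, without identifying the tissue or pathway responsible. Run the afternoon as planned and, given those results, report the twelve individual values with the fold change and its confidence interval.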